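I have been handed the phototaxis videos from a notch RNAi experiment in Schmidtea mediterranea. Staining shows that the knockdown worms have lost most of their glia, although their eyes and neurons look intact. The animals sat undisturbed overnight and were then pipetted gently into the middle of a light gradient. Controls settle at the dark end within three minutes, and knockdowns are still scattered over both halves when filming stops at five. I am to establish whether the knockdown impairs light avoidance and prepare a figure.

My first question is whether these recordings can reveal the defect. Worms without glia can perform almost normally when rested and falter only after sustained activity. If these had kept up with controls, I would want to assay them before and after about 20 minutes of shaking under a lamp. But they had a quiet night and still do not gather in the dark. Rest is concealing nothing, so a challenge would add little, and I can analyze the videos I have.

I will begin by confirming that outside light was excluded and that both groups ran in the same arena. With the file names masked, I will score every worm's position at each minute, giving darker positions higher values. Animals that never reach the dark end stay in the data, since dropping them would remove the very behavior I am measuring.

Next I will test each group's mean against the arena midpoint with one-sample t-tests and a Bonferroni correction. Time zero is left out because the worms were placed there. A significant result in one group and none in the other does not establish a difference, so I will also compare knockdowns directly with controls, allowing for batch and for repeated readings of each worm.

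Then I will measure speed and heading. A worm that barely moves has a different problem from one that glides briskly in the wrong direction. I will also check that the staining came from the same RNAi cohort as the filmed animals.

The figure will show mean position over time with confidence intervals, along with the fraction arriving by five minutes. If the direct comparison supports it, I will write that the knockdown impairs light avoidance in rested worms. I cannot assign that effect to glia alone, because the Notch pathway is also expressed in other tissues.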